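A sea urchin larva has a narrow band of ciliated cells, confined by two signals, BMP and Nodal. Block BMP in the embryo with Smad6, and band identity spreads to one side. Inject slightly more and it spreads everywhere, probably because Smad6 also catches Nodal's related machinery.

Bafilomycin overreaches too. Used to trap proteins in lysosomes by stopping digestion, it can strand them earlier, in the Golgi, probably by disturbing acidity there. Traffic to lysosomes then looks too small. Each reagent affects more of the result than its reputation suggests.

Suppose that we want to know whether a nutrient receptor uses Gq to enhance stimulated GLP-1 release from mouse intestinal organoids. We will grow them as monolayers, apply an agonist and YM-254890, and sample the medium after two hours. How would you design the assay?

Again one inhibitor must assign responsibility, so whatever else it touches will be blamed on its target. Our possible Nodal is the response to the stimulus itself, and suppressing it would exaggerate Gq's role.

In the GLUTag cell line, YM inexplicably reduces secretion evoked by forskolin/IBMX, even at 100 nM, so lowering the dose, which works for Smad6, is no cure. Secretion evoked by 300 nM PMA is untouched. For organoids, this is only grounds for suspicion. Pilot PMA first, alongside 50 mM KCl and forskolin/IBMX, each with and without YM and with no agonist. Choose a stimulus that is spared, and confirm that your receptor's effect shows against it.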